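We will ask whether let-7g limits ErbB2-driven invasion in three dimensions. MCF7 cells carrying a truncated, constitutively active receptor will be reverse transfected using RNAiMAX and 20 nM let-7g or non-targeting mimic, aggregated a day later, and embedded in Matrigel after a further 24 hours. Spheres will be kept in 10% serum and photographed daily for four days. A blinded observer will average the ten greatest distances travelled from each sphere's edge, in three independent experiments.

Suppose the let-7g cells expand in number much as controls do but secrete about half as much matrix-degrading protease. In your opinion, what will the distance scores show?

My first thought is that a mimic could poison the cells, and that fewer healthy cells would give less outgrowth. To shorten the distances appreciably, though, that toxicity should also depress cell accumulation, and here the numbers rise much as in controls. The non-targeting mimic also matches the lipid and RNA load, so I can set killing aside.

Next I wonder whether halving protease secretion would matter. Cells can squeeze through soft Matrigel with limited proteolysis, and simple growth pushes a sphere outwards. But MCF7 cells are poorly invasive by themselves, and the invasion conferred by truncated ErbB2 relies substantially on proteases, including secreted cathepsins. Their largely cohesive outgrowths need to clear a path. The enzymes would have to be in considerable excess for a halving to go unnoticed, and I think partial slowing is more likely.

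Could the effect fade, or the ten longest tracks come from cells that escaped transfection? Imaging ends about six days after transfection, so some dilution is likely. However, MCF7 cells take up small RNAs efficiently, and mimics usually act for several days, covering much of the invasion period. Ground lost early should still show in the final distance, so I expect this to narrow the gap without erasing it.

I therefore expect lower distance scores with let-7g, with the difference becoming clear over the four days. Invasion should be reduced but not abolished, and not necessarily by half. With comparable growth, that would support let-7g limiting invasion in these cells, although showing that the protease loss causes it would need a rescue experiment.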